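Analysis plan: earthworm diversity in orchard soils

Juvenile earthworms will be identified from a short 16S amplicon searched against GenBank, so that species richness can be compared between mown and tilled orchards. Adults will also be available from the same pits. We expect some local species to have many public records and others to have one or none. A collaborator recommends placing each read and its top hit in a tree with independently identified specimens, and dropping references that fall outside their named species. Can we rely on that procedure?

The species with one record or none are the weak point of this design. A lone record has no namesakes to be checked against, and an unsequenced species cannot be returned by BLAST or labelled by a tree.

Without the proposed check, a misleading name passes directly into the results. Among ticks, 16S from *Ixodes acuminatus* gives a flawless match to the nominal *I. ricinus* mitogenome JN248424.2, so raising the identity threshold achieves nothing. A tree exposes that record by placing it away from other *I. ricinus*. One tick accession gives us no error rate for earthworms, but it justifies inspecting our references.

The tree can reveal such conflicts provided that the candidates are represented and the fragment separates them. Dropping a stray reference is a less assured repair, since the next-best hit might also mislead, and we will test it before depending on it.

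1. We will list the plausible species and search for their 16S records under accepted names and synonyms.
2. To fill gaps, we will sequence two to five morphologically identified adults per species. Additional identified adults will be reserved for testing.
3. Juvenile reads, their top hits and several independently identified records per species will be aligned across the amplicon only. We will infer a bootstrapped maximum-likelihood tree from this alignment.
4. References lying outside their named species will be quarantined for verification. The reserved adults will then be searched against the revised database, and any wrong assignment will reopen the review of that group.
5. Unresolved juveniles will be preserved and sequenced for COI, with morphological support sought from matching adults.

We will adopt the procedure with these additions. A species will count towards orchard richness when read and hit both group with its independently identified members and its alternatives are present. All other names will be listed as provisional until morphology and COI bear them out.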